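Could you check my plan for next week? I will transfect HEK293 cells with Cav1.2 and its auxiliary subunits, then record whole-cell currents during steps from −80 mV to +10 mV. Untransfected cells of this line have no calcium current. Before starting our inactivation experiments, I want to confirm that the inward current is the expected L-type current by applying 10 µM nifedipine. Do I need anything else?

The usual check is to apply one dihydropyridine, and its weakness appears when that drug is used to decide which channel drives spontaneous activity in intact tissue. In isolated mouse renal pelvis, for example, 1 µM isradipine removes detectable Ca²⁺ waves while 1 µM nicardipine mostly preserves their frequency and spread, so either verdict is available.

Your cells have no calcium current until you supply Cav1.2. The construct therefore establishes the channel's identity, and you measure its current directly. Nifedipine only has to confirm that the expressed current behaves as expected, and a second blocker would not change the assignment.

Record until the peak current is stable, then perfuse vehicle to gauge rundown. Apply nifedipine, protected from light, until inhibition levels off, and wash out to look for recovery. Keep the holding potential constant, since dihydropyridine block depends on voltage. Express inhibition as one minus the ratio of peak current in drug to peak current beforehand. Go ahead with nifedipine alone, and start the inactivation work once you see clear block.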